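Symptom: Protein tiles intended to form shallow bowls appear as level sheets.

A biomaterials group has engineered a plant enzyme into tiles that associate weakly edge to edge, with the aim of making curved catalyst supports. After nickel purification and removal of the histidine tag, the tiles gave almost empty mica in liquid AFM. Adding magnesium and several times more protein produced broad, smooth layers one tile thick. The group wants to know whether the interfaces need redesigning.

Repeat the imaging with the histidine tag and its entire linker still attached, including the protease site. A flexible, positively charged tag can anchor tiles to negative mica while allowing them to tilt. Removing it probably caused the empty scans, and the magnesium rescue may have stuck the tiles down flat. The present images therefore cannot show that the design failed.

1. Find the tagged face on the model and expect it to lie toward the mica. Either terminus can provide an anchor, although moving the tag may affect solubility.

2. Change to a buffer at pH 6.5, such as MES, and omit divalent cations. Mild acidity increases the charge on the histidines.

3. Apply about 50–100 ng. Adjust in small increments to obtain separate islands, since coverage can change sharply and exposed mica provides the baseline. If the surface stays empty, drop to pH 6.0 or add slightly more protein before considering magnesium.

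4. Follow assembly by rescanning for up to about an hour, varying time and monovalent salt if needed. Do not fix with glutaraldehyde, which can disrupt sheets, or average images minutes apart, since islands change shape.

5. Compare island height with the modelled tile thickness. Extra height on the order of a nanometre suggests that the tags are holding the layer off the surface.

6. Profile each bowl from centre to rim and compute its slope as arctan(rim rise / horizontal distance). Stacking is unlikely if the rise is far less than one tile thickness, and crowding is unlikely if isolated islands also curve.

This behaviour is known from microcompartment shell proteins with C-terminal tags, and the contributions of tag, magnesium and loading remain unseparated. Check that it carries over by trying a second linker or a short lysine tag, along with an identically tagged tile expected to be flat. Tiles that stay level when tethered may really be flat, while bowls on mica still need confirming in solution.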